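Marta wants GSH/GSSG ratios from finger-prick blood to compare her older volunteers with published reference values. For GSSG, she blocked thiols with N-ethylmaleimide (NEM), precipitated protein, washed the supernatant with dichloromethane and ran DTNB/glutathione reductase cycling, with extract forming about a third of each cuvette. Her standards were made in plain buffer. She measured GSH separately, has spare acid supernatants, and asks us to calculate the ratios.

Hold off, because those ratios could be about twice the true values. Dichloromethane extraction roughly halves the cycling rate, probably through dissolved solvent inhibiting the reductase, and her standards escaped that loss. Extracting the standards too would correct the bias without recovering signal, while chloroform or ethyl acetate would suppress the rate further. Marta should shake the spare supernatants three times with five volumes of 1-octanol, discarding the upper layer each time. This preserves about 95% of the rate without evaporation. She should then neutralize, reassay against identically processed standards and calculate the ratios.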